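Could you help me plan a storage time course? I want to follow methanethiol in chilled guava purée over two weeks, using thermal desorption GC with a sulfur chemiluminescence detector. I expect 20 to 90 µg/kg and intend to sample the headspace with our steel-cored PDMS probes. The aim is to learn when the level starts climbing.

Your detector can only see what the sampler delivers. In spiked mango purée analyzed by GC-Q-TOF/MS, steel-cored probes can miss hundreds of µg/kg of methanethiol, while a thin-film SPME device plus one glass-jacketed PDMS stir bar reaches about 5 µg/kg. Labs get differing results, so check with your fruit and instrument. Run both samplers in triplicate at 40 °C for 150 minutes over guava, unspiked and with only methanethiol added at 10 and 100 µg/kg. Plan on the film and bar, keeping your probes only if they recover the thiol without extra polysulfides.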